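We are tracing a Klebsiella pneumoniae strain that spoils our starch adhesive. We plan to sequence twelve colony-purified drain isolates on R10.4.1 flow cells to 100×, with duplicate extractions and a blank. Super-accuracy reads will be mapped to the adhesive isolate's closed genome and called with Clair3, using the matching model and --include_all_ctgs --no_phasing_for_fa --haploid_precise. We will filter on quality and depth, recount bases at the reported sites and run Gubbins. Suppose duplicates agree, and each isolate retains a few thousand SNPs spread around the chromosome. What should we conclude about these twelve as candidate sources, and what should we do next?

A few thousand SNPs spread around the chromosome is far more than a recent source should show. Klebsiella typically gains a handful of substitutions per genome per year, so even a hundredfold faster rate would struggle to open that gap over the months of a contamination episode. Recombination can deliver thousands at once, but in blocks, which Gubbins should largely have removed.

Agreement between duplicates does not exclude methylation-related miscalls, since both extractions carry the same modifications. However, with this chemistry and your filters, I would expect tens of such errors, or perhaps hundreds in an awkward strain. That would matter if you were judging a distance of twenty SNPs, but subtracting it from thousands changes nothing. The same goes for residual errors in a reasonably accurate closed reference. Mixed cultures are also an unlikely explanation given colony purification, the blank and the base recounts. More depth or short-read confirmation would therefore refine the distances without altering the verdict.

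The real limit is how little of the drains twelve colonies represent. A drain biofilm can hold several Klebsiella lineages, and one that thrives in starch may be a minority there or be outgrown during isolation. If it made up a tenth of the recoverable Klebsiella, twelve random picks would miss it about 28% of the time, and at one in a hundred they would usually miss it.

You can confidently exclude these twelve as the recent source, with no further sequencing of them, although the drains themselves are not cleared. Put the next effort into wider sampling, covering the drains, incoming starch, make-up water, tanks and transfer lines. Screen plate sweeps with a PCR for a region present in the adhesive strain and absent from these twelve, then run colonies from positive samples through the same pipeline.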